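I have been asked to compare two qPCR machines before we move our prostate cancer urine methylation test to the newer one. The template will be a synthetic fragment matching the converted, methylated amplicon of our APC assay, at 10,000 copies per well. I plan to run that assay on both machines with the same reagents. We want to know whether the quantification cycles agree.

My first thought is whether one APC assay is enough. With low-input urine DNA from men being tested for prostate cancer, assays on different regions and strands of one island often detect different patients. For that job I would run two, accept either as positive, count the island once and allow for extra false positives.

But what is in these wells? The template is one defined fragment, made to match this assay. At 10,000 copies, no well will miss it by chance. Every molecule carries the same target, so there is no patchy methylation to consider. Nothing goes through bisulfite treatment, so incomplete conversion cannot contribute a signal. Whichever of those explains the disagreement in urine, it is absent here, and a second region would have no template to amplify.

This is an ordinary instrument comparison. I will prepare one mix, split it into replicate wells for the two machines, run the single APC assay and compare the quantification cycles against our usual tolerance.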